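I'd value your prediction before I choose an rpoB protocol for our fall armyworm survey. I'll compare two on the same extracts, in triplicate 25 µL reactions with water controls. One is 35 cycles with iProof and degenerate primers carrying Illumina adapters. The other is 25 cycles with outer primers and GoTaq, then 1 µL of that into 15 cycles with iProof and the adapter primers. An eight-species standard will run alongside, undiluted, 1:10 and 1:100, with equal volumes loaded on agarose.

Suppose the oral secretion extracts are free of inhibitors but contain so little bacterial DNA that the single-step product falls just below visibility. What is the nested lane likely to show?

My first thought is that any nested advantage could simply come from running 40 cycles against 35. Five extra doublings give at most 32-fold, but transferring 1 µL out of 25 costs 25-fold. That leaves about 1.3-fold at perfect efficiency, and roughly 0.6-fold at 1.7-fold amplification per cycle. The extra cycles therefore buy essentially nothing, and any real gain must come from better amplification.

Is there room for that? A barely invisible band means roughly 1 ng in a 5 µL load, or about ten billion molecules in the reaction. Perfect doubling for 35 cycles would make that from a single template. If the extract supplies tens to thousands of copies, the single-step reaction is averaging only about 1.6 to 1.8-fold per cycle. That seems plausible for long, degenerate, adapter-bearing primers working on scarce targets amid insect DNA, where poor initial priming and side products cost yield.

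The nested route gives the first 25 cycles to untailed primers and Taq, which generally tolerates mismatched priming well. If those average 1.85 to 1.9 against 1.7, I get a rough net gain of five to ninefold after the transfer. The adapter primers then meet an enriched target with fresh reagents and 25-fold less host DNA. Those efficiencies are assumptions, but a product just below visibility needs only about a two to threefold gain.

I also wonder whether the extract could hold just one or two copies. Nesting cannot rescue an empty aliquot, so triplicates would then be erratic. However, that would require the single-step reaction to be nearly perfect, which I think less likely.

I expect a visible band at the inner amplicon size plus adapters, though not necessarily a strong one, owing to more efficient early amplification. I would favour nesting if the water controls stay blank and the diluted standard confirms the gain, since equally inefficient outer primers would leave both lanes faint or empty.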